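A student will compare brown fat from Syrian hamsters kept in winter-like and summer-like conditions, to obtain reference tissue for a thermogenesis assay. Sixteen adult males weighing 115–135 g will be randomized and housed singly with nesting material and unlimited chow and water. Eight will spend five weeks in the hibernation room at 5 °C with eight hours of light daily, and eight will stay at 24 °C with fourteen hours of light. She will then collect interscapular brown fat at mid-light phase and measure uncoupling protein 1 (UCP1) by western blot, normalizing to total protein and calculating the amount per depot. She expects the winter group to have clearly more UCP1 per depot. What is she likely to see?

The blot reports UCP1 as a share of total protein, and scaling by the protein recovered from the whole depot gives the amount per depot. That matters because cold can enlarge the protein pool while depleting lipid, so neither tissue weight nor band intensity alone would capture recruitment. Her calculation includes both tissue growth and enrichment in UCP1.

The first question is whether the two rooms impose sufficiently different demands. At 24 °C, a hamster is somewhat below thermoneutrality, so the summer group should already have a readily detectable band. However, 5 °C requires far more heat production. Nesting material will soften that demand, but a singly housed animal cannot huddle and must still breathe cold air and leave the nest to feed. Five weeks is ample for brown fat recruitment, which begins within days.

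The species raises a more specific concern, because Syrian hamsters can hibernate in these conditions, and some might begin torpor bouts before collection. Torpor suppresses heat production, but this assay measures the protein present, whether or not it is active. UCP1 turns over across days, more slowly in cold tissue, and hibernators depend on it for rewarming. Torpor could therefore add scatter, but it should not erase the difference. The same slow turnover makes the hour of collection a minor matter.

Short days will also tend to shrink the testes and may alter body weight. In this species, though, they favor brown fat growth, so they should work with the cold, and unlimited chow removes food restriction as a brake. Fourteen hours of light is above the roughly 12.5 hours needed to maintain the summer state. Temperature and day length are confounded, but obtaining reference tissue does not require separating them. Eight randomized animals per group should be adequate for the large effect expected.

She is likely to see clearly more UCP1 per depot in the winter group, probably with a smaller relative increase per unit of protein. She should proceed as planned.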